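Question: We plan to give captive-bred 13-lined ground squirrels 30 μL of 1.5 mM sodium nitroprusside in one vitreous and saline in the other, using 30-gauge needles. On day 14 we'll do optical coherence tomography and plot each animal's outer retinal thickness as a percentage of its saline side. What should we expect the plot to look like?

Best answer: You are normalizing to tissue from the same treated individual. Doing that defines the tissue as 100% whatever has happened to it, so any shared decline vanishes.

If a saline eye thins, that squirrel's point moves up toward 100%. Expect scatter, and probably an understated effect. Points near the top could be true nonresponders or animals with two damaged retinas.

Both occur at this dose, because nitroprusside can injure the opposite eye in these squirrels. How it does so is unknown, and there are too few data to predict your average.

Scan both eyes before injecting, and plot 1 − follow-up thickness/baseline thickness instead. Randomize some animals of similar age, in the same season, to saline on both sides. Then show three groups: nitroprusside eyes, their fellow eyes, and saline-only animals. Compare each of the first two with the third, and state how many eyes have lesions.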